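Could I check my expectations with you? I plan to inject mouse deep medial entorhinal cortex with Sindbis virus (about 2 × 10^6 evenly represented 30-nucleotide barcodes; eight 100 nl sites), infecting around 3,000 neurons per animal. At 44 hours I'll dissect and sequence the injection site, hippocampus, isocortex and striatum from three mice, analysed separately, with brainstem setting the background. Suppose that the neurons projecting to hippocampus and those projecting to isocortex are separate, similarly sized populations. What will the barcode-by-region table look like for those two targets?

Two neurons sharing a barcode would look like one cell with two targets, so compare the library with the number infected. Drawing 3,000 barcodes from 2 million gives about 4.5 million pairs, each with a one in 2 million chance of matching. That is roughly two collisions per mouse, with at most about one joining your two populations. Even 5% false overlap would need a library dozens of times smaller. Neurons taking up several barcodes would add duplicate rows without mixing targets.

Dissection could also blur the split, since hippocampus lies close to the injection and brainstem won't capture local carryover. Somata hold far more barcode than axons, so keep a margin around the infected tissue. With clean cuts, carryover should be minor. Meanwhile, 44 hours is ample for transport over these few millimetres, although weakly labelled cells will be missed.

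Expect two largely non-overlapping blocks of broadly similar size in each mouse. One will have hippocampal counts with isocortex at background, and the other the reverse, with both present at the injection site. Some barcodes will appear in neither target, and only a small number in both, usually with one count close to background.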